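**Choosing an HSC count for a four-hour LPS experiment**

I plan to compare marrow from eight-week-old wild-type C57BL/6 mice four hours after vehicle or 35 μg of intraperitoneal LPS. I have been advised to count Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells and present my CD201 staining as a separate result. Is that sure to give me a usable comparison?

Yes, for comparing phenotypic counts and CD201 expression. Your treatment leaves that gate's total stable and strongly reduces CD201, and the advised analysis displays both. Making CD201 compulsory instead produces a drop that is easily misread as proof of HSC loss, and replacing Sca-1 with it may do likewise. The advice doesn't come from testing which gate best captures true HSCs, and counting functional ones takes transplantation. Go ahead and apply the conventional gate identically to both groups, then list the CD201⁺ proportion, CD201⁺ cell number and CD201 intensity beside the total.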